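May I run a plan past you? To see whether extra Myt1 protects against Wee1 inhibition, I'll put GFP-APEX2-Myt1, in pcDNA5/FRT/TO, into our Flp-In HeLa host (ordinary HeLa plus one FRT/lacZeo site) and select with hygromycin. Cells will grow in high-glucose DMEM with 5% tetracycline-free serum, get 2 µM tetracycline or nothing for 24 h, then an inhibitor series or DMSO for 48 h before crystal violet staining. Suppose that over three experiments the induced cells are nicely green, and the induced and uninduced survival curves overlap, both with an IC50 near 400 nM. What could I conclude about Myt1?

I'll follow a cell from the moment the construct integrates. It now has Myt1 behind a strong CMV promoter containing two tet operators. Those operators silence nothing unless Tet repressor sits on them, and pcDNA5/FRT/TO doesn't encode the repressor. A Flp-In T-REx host supplies it, but this host is ordinary HeLa with only an FRT/lacZeo site.

So the cell makes tagged Myt1 throughout hygromycin selection and every passage afterwards. Tetracycline-free serum makes no difference, and when tetracycline arrives, there is no repressor for it to release. The cell meets the Wee1 inhibitor with the same Myt1 level whichever well it is in. A slight leak might merely shrink the difference between arms, but here I expect full expression in both. Green induced cells don't reassure me, because the untreated ones should be equally green.

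Weeks of expression could also favour cells that tolerate extra Myt1. That is a lesser concern, but it means I wouldn't treat this line as equivalent to an acute induction.

I could conclude nothing about whether Myt1 protects. The overlapping curves are what I would expect from comparing overexpressing cells with themselves, and 400 nM may already be a protected IC50. They show only that tetracycline itself has little effect on the response. I would check untreated cells for GFP and blot for Myt1 in both arms alongside the parental host. Then I would rebuild in a repressor-expressing host, such as Flp-In T-REx HeLa, and confirm induction before repeating. Meanwhile, comparison with the parental or a GFP-APEX2-only line would give a first indication of protection.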